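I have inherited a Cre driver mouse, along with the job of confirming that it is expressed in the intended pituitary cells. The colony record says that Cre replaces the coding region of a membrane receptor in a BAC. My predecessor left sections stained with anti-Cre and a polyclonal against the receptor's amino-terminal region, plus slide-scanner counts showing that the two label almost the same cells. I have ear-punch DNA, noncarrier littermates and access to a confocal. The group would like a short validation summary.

Those counts only help if the antibodies see different molecules. The record says "replaces," but the first few dozen receptor codons could still sit in frame with Cre, and that is the end our polyclonal targets. Any cell making Cre could then score as receptor-positive, including the wrong cells. I have no good estimate of how often constructs are like this, so I need to examine ours.

I will begin with single confocal planes from carriers and noncarriers. If receptor staining leaves its normal location and copies the Cre pattern only in carriers, I should be suspicious. I also need higher-gain images, since a scanner threshold suited to a bright fusion could miss faint, real receptor cells that lack Cre.

Next I will amplify the ear-punch DNA between the 5′ untranslated region and Cre, sequence it, translate it, and align any receptor residues with the immunogen. If there are no shared epitopes and the staining looks normal, ordinary counting will do.

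If there is a fusion, I will express it in receptor-negative cells and apply the polyclonal. Staining that follows the fusion means recognition. Plain Cre and a well without anti-Cre will control for bleed-through and secondary cross-reactivity.

Recognition would mean dropping the old counts. I would use the hormone made by the intended cell type as an independent marker, pairing it with receptor in noncarriers and with Cre in age-matched carriers. Composition is the double-positive count divided by all receptor-positive or Cre-positive cells. Coverage is the double-positive count divided by all hormone-positive cells. Both should agree between groups, including at an age when receptor expression changes.

The driver could still prove useful, but my summary could then claim only that the populations agree. To speak about individual cells, I would need an antibody to a receptor region outside the fusion, or an in situ probe for RNA that the transgene transcript lacks.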